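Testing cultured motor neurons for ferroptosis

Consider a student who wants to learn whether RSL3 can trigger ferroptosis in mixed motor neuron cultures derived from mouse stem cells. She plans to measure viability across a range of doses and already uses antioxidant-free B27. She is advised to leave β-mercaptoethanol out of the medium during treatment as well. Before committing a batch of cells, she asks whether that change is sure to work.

With β-mercaptoethanol (BME) present, these cultures survive RSL3 exposures that kill them in its absence, and antioxidant-free B27 does not prevent this. She could thus mistake protected cells for resistant ones. So yes, omission works in this system, where something near 10 nM RSL3 then halves viability. Experience differs from one laboratory to another, however, so her first run should confirm it in her own cells.

She should grow and differentiate them with BME as usual, then assign portions of a single batch to treatment with or without it. After a complete medium change, each portion receives 24 hours of RSL3, serially halved from 2 µM to less than 1 nM in the corresponding medium. Both need a vehicle control, a blank and a rescue condition with 1 µM ferrostatin-1.

A gap between the curves shows that BME matters, but leaves the reason open, and the idea that it scavenges radicals remains untested. Identical killing means she can keep her familiar recipe. Greater killing without BME, prevented by ferrostatin-1, means she should omit it for this assay and name the medium when reporting sensitivity.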